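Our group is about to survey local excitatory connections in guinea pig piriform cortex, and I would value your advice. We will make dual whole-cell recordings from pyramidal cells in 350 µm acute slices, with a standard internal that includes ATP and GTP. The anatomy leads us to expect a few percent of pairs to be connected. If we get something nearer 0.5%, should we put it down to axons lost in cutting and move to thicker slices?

A paired-recording rate comes from firing one neuron and looking for a response in another. It therefore depends on whether synapses work under your recording conditions as well as on whether they survived cutting. In acute rat CA3 slices, most pyramidal cells keep long axons, yet standard internal reveals connections between them in under 1% of pairs. Omitting ATP and GTP raises that to about 4%.

This masking is not established for guinea pigs or piriform cortex, so if your rate is low, test for it before changing thickness.

1. Prepare your usual internal and a version with neither ATP nor GTP.
2. Alternate them between slices from the same animals.
3. Test hundreds of pairs with each, since connections will be rare.
4. Watch for rundown, which nucleotide-free solution can cause.
5. Score the traces blind to solution.

A clearly higher rate without nucleotides indicates masking. Do not simply scale your number by the rat ratio. Give it as a detection rate with the solution stated, and run this comparison before blaming the slicer.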